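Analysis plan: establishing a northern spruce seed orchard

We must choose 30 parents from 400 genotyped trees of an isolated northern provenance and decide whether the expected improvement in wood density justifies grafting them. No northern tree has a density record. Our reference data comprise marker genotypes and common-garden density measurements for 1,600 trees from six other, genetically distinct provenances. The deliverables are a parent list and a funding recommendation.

Gain depends on ranking accuracy within the northern provenance. We will therefore select on genomic BLUP values fitted to design-adjusted densities, with only the intercept fixed. For an unrepresented population, fixed provenance effects usually reduce accuracy, and fixed principal components sometimes reduce it severely. Random folds mask both losses by keeping every provenance in training.

Because outside evidence is mixed, we will test all three specifications by excluding each reference provenance and scoring predictions within it, changing models only for consistent improvement. The funding recommendation will consider gains under both average and worst accuracy.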